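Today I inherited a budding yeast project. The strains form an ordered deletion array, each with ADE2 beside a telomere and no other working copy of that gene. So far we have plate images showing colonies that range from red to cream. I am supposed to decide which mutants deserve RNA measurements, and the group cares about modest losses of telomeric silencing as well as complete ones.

Ranking by shade should catch severe defects, but middling shades might reflect pigment changes unrelated to silencing. I will replicate the array onto adenine-free agar and sort growth into four grades, from strong down to wild type. Every mutant in the best two grades goes forward, whatever its colour, and pinkness earns no extra slots.

I am borrowing this rule from fission yeast ade6+ screening, so it may not transfer. Before committing, I will compare the fraction of known silencing genes in each growth and colour grade, especially the intermediate ones.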